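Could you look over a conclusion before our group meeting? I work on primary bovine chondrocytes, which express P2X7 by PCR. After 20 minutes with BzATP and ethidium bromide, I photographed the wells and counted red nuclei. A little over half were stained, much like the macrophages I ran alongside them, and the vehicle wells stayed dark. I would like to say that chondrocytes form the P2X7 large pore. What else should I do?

Test a larger dye first. Ethidium is small enough to enter cells with restricted permeability, so your chondrocytes could match the macrophages without forming the canonical pore.

Run ethidium and TO-PRO-3 in parallel wells of both cell types, using vehicle, BzATP, and BzATP plus a selective P2X7 antagonist. Image every few seconds for at least 20 minutes and compare onset times, since a final photograph hides delays.

Antagonist-sensitive entry of both dyes supports your claim. If macrophages admit both but chondrocytes admit only ethidium, report ethidium permeability without detectable large-pore formation under these conditions.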